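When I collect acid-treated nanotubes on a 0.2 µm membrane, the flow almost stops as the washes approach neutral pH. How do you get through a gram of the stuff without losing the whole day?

I'd do most of the washing while the tubes are still acidic, and stop trying to reach neutrality on the filter. As the pH rises and the salt concentration falls, the carboxyl groups ionise, so the open flocs disperse and repack into a nearly impermeable cake. Fine oxidation debris adds to the blockage.

Dilute the cooled reaction mixture into one or two litres of water, let it settle overnight and siphon off the liquid. Collect the solid on a 90 mm hydrophilic PTFE membrane, which has about four times the area of a 47 mm one. Flocculated tubes are usually retained at 0.45 or even 1 µm, and you can pour any dark first runnings through again. Wash with three or four 100 mL portions of 0.01 M HCl, which displaces the nitric and sulfuric acids while keeping the tubes clumped. Keep the cake wet so that it doesn't crack and channel.

If traces of chloride are acceptable, finish with one small water rinse and dry, since most of the HCl evaporates. Otherwise, slurry the wet cake into 12 to 14 kDa dialysis tubing and change the water twice daily for about three days, until its conductivity stays near that of fresh water. That takes only minutes of your time. Conductivity is also a better endpoint than pH 7, because water exposed to air sits near pH 5.5 anyway.

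If a run has already stalled, stir a little dilute HCl into the slurry and move it to a fresh membrane. Recovered flow points to dispersion as the cause. If it stays slow, split the batch between funnels or centrifuge at around 10,000 g for 20 minutes, which also works best while acidic.

Should you need the debris removed with dilute NaOH, do that by centrifugation or dialysis, as it filters even more slowly. Finally, keep the product as a paste or freeze-dry it, because oven-dried cakes are hard to redisperse.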